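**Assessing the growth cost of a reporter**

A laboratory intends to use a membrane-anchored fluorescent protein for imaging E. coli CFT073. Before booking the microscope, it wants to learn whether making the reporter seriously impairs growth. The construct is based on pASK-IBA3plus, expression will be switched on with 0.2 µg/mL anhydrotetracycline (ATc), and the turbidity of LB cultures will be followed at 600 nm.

The growth curve of this host and vector depends on when the inducer arrives, even if the vector has no insert. Given at inoculation, 0.2 µg/mL ATc slows CFT073 carrying empty pASK-IBA3plus in LB. Given at OD600 0.5, it has no detectable effect. The early slowdown requires both inducer and vector, as plasmid-free cells are not significantly affected, and its mechanism remains unresolved. A poor curve from a reporter culture induced at the start therefore cannot simply be charged to the reporter.

To obtain an interpretable curve, withhold ATc until OD600 0.5. Raise the reporter strain, the empty-vector strain and the plasmid-free host to that density, using three independent cultures of each. Then dose a portion of every culture, leave the remainder untreated and keep measuring. Check that the empty-vector traces coincide with and without ATc.

This schedule leaves enough growth to expose an arrest, though a slight cost may go unseen. Use the empty vector induced at OD600 0.5 as the baseline, and reconsider the reporter if its cultures consistently fall well behind.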